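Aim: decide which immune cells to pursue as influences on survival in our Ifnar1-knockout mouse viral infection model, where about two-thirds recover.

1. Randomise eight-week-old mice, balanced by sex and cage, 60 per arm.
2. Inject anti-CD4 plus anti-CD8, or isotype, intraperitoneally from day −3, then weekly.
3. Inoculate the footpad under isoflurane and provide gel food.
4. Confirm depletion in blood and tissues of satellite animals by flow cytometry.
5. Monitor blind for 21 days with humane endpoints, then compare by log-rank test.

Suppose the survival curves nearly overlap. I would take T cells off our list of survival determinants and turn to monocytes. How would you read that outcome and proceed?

Overlapping curves would be uninformative if the T cells had survived treatment, but your satellite animals check tissues as well as blood, and weekly dosing should limit their return. A floor or ceiling effect is also unlikely, because two-thirds recovery leaves room for movement in either direction. With 60 mice per arm, the uncertainty on the survival difference is roughly 17 percentage points either way, so you could reasonably exclude a large net effect.

The difficulty is that this net effect combines the loss of two populations with different jobs. CD4 cells can support protective antibody responses and, through regulatory cells, restrain inflammation. CD8 cells can clear virus, but can also kill the host by attacking infected tissue. Without type I interferon signalling, virus often spreads widely, making both protection and tissue damage plausible. Removing both subsets could rescue mice that would have died from immune injury while killing others through poor viral control, leaving survival almost unchanged. Evidence for this kind of masking is mixed, with results varying from lab to lab.

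Those two kinds of death might occur at different times, so closely overlapping curves count somewhat against cancellation. They do not exclude it, however, because deaths in an acute infection often fall within a narrow window, and the same humane endpoints capture both. Depleted mice could also reach day 21 still infected and be counted alongside controls that had truly recovered. Nothing in this comparison specifically points to monocytes, either.

I would read the result as showing no large net effect of combined depletion on 21-day survival, and keep T cells on the list for now. I would add CD4-only and CD8-only depletion arms, and measure tissue viral loads at humane endpoints and day 21. If the single depletions also match isotype and survivors clear the virus similarly, turning to monocytes is reasonable. I am confident that the current design could hide opposing effects, although whether it does in your model remains open.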